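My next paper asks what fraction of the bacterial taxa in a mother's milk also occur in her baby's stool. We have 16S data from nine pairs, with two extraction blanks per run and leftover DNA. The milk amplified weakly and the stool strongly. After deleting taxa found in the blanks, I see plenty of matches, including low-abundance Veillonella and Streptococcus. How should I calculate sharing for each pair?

Divide the number of credible milk taxa also found in the stool by the total number of credible milk taxa. The result depends chiefly on what counts as credible. Reagents carry many contaminants at a copy per PCR or less, and any of these can fall into a milk reaction while bypassing both blanks. Many are skin or mouth bacteria, so they can create convincing matches as well as inflate the denominator.

Start again from the unsubtracted counts.

First, establish whether the background is steady. Set up about five independent PCRs from a blank extract and look for a dominant contaminant common to them all.

If there is one, clear out clusters below 50 reads and note the top five contaminants from each blank in the run. Look these up in each milk sample, and take the highest count as that sample's C.

Next, sort that sample's taxa. If C were 4,000 reads, you would accept anything above 4,000, even with traces in a blank. You would exclude anything below 0.2 × C, or 800, however well it matched the baby. Taxa from 800 to 4,000 would be likely, provided no blank contained them.

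Samples with no dominant contaminant, probably including the stools, can be accepted if qPCR confirms plentiful bacteria. Low-load milk without a dependable reference needs replicate PCRs. Keep only what recurs and cannot be attributed to controls.

Because 0.2 has not been widely validated, tune it on your blank replicates. Express taxa as fractions of each replicate's leading contaminant, and cut where sporadic detections start climbing steeply. Confirm this with a diluted mock community of uneven composition, and revisit it with new reagent lots.

Finally, calculate sharing from accepted taxa, then again including likely ones. Flag dominant contaminants as unresolved. A match could still reflect contamination at collection or carryover from stool to milk in the laboratory.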